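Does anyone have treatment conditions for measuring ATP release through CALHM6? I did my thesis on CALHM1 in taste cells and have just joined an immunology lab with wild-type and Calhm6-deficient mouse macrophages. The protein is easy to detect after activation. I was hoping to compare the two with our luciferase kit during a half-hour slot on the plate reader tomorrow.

Start three hours before your slot. The rapid zero-calcium challenge you know from CALHM1 won't give detectable CALHM6 release, even from strongly expressing cells, most likely because the channel hasn't reached the plasma membrane.

Instead, incubate resting macrophages at 37°C in standard medium, calcium included, with 50 µg/ml poly(I:C) and 100 ng/ml LPS. Include the ectonucleotidase inhibitor ARL 67156 at 1 mM from the outset, also in unstimulated controls, and don't change the medium. Read the supernatants at three hours. The amount by which the wild-type increase exceeds the knockout increase is your CALHM6-dependent release.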